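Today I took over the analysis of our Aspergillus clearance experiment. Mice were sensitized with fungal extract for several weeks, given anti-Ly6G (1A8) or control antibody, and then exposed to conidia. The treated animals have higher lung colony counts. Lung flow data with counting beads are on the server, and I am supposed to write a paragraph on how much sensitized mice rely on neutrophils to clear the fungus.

Neutrophils are plausible, but I could overstate their share. Sensitization brings in eosinophils, which can carry Ly6G and go down with 1A8 too. I'll use the beads to compare eosinophil numbers between groups, selecting granular Siglec-F-positive, CD11b-positive, CD11c-low cells regardless of Ly6G. Stable numbers would support the neutrophil explanation. A drop means requesting anti-CCR3 and its isotype, with eosinophil depletion at least as deep and neutrophils untouched. If clearance then stays normal, I can credit neutrophils. If it suffers too, my paragraph must say that their separate contribution remains unresolved.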